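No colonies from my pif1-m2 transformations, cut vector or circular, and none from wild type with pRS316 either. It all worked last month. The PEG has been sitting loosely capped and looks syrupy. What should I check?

The PEG is my best bet. Loosely capped, it loses water, and transformation drops sharply as the concentration rises. Since wild type with pRS316 failed too, the problem isn't pif1-m2 or your digest.

Make fresh 50% w/v PEG 3350 and cap it tightly. Per transformation, use 240 µl PEG, 36 µl 1 M lithium acetate, 50 µl carrier at 2 mg/ml and 34 µl DNA plus water, with 40 minutes at 42°C. Boil the carrier for five minutes and chill it first.

Compare old and new PEG using log-phase wild type and 100 ng pRS316, and streak a known Ura+ strain on the same plate batch. If that won't grow, remake the plates. If it grows but both transformations fail, replace the carrier and lithium acetate, and check the bath temperature.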